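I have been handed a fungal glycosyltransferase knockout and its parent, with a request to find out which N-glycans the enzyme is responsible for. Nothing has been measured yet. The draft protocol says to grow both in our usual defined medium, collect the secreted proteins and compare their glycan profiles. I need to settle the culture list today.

Before anything else, will the parent make the product in that medium? I like the clean background, but wild-type *Aspergillus fumigatus* looks like its *och1* mutant in minimal medium and reveals its Och1-dependent glycans in Sabouraud broth. I could get two perfect, identical traces and learn nothing.

So I'll grow both strains in defined medium, Sabouraud and another broth. The evidence behind this is narrow, and only a pilot will tell me what my gene needs.

I can manage broth glycans by using a single batch of each medium and taking an uninoculated portion through the whole preparation. I'll profile total secreted protein and look well past Man9.

I also want the knockout complemented under a constitutive promoter. Extra peaks in that strain alone would mean a working enzyme that the parent probably isn't expressing, and I'd try more media. Three matching profiles would send me to check expression and redundancy.

I'll accept peaks that occur in the parent, are missing from knockout and blank, and return on complementation.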